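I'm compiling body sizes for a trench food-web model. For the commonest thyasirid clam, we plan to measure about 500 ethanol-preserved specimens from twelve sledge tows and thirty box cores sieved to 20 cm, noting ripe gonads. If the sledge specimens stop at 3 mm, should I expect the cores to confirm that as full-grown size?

Your confirmation would come from a second method with a restricted reach, much like the first. Methods that overlook the same things agree whether or not they are right. Antibody-based maps of proteins on DNA can miss the same occupied sites in successive studies, possibly because other machinery blocks access each time.

Your sledges skim, and your cores take small, shallow bites. Both could miss large clams that are deeply buried, rare or patchy, although those explanations are untested. So the cores may well stop at 3 mm too, and your model could still receive too low a maximum.

Even 500 small thyasirids, some ripe, won't establish full-grown size, because growth and shape change can continue after maturity. Tabulate lengths by gear, then search trawl catches that brought up plenty of sediment, including older regional collections. Look under other species names, since large shells can look different, and match them by larval shell or DNA. If those hauls also stop at 3 mm, use the figure with more confidence. Without them, enter "3 mm in the material examined, full-grown size unconfirmed".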